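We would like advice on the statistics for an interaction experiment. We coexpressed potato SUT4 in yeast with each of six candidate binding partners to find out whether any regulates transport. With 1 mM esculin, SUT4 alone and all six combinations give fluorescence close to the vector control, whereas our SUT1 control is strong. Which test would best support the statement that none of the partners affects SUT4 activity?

No test can support that yet, because SUT4 alone shows no uptake for a partner to inhibit. At 1 mM esculin, this transporter can be fully functional yet indistinguishable from vector, probably because of its low affinity. Strong SUT1 uptake does not exclude that.

First, establish a baseline with 8 mM esculin in 25 mM citrate at pH 5. Incubate SUT4 and vector cells for one hour at 30 °C, wash twice, and divide fluorescence by OD600. This concentration is only a starting point, and outcomes differ among labs, so verify the separation in independent transformants.

Second, show that the signal is specific. Including 20 mM sucrose should remove roughly half of it, while glucose or sorbitol should remove little. If there is no signal to compete with, switch to radiolabelled sucrose.

Only then should you repeat the six combinations under the validated conditions. Subtract matched vector background and compare each with SUT4 alone, for example by Dunnett's test. Report confidence intervals so readers can see how large an effect you could have missed.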